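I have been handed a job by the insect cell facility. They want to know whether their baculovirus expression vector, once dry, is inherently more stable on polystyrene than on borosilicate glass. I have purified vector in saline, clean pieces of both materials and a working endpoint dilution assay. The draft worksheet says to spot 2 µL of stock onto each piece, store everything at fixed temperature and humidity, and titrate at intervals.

What will each spot actually leave behind? I expect a broad patch on glass and a compact one on polystyrene. My first thought is drying time, but the compact patch also holds more infectious units per square millimeter, which could itself keep it detectable longer. Just noting the footprints would leave material and density tangled together. I have to set the density.

I'll measure wetted areas from scaled photographs, then try covering equal marked areas with equal doses and volumes. If the liquid pulls back, I'll use concentration = target density × footprint / volume and report the differing doses and drying times. Both materials get a density several logs above detection, plus one tenfold lower.

I'll fit log titer against log time, dropping zero and allowing curvature, to get detection-limit crossings with confidence intervals. Separation at matched density would suggest a material effect, though drying could contribute.

I am extrapolating to this vector and to plastic, so I'll also check on one material that doubling both dose and area leaves survival similar.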